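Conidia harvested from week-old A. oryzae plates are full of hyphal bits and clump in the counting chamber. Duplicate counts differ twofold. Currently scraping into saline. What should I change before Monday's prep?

Add 0.05% Tween 80 to your saline and filter the harvest through sterile Miracloth. Conidia are hydrophobic and clump in plain saline, while scraping tears up mycelium, and together these probably explain your counts. Week-old plates are fine if they are sporulating well.

Have the solution and some funnels lined with two layers of Miracloth sterilised ahead of Monday, then proceed as follows.

1. Flood each plate with about 10 mL and leave it for a couple of minutes to wet the spores.
2. Stroke the surface lightly with a spreader or wet swab, without digging into the mat.
3. Vortex the suspension for 30 to 60 seconds with a few sterile 3 mm glass beads. Breaking chains before filtering saves spores.
4. Filter by gravity and rinse with a few more millilitres. Don't squeeze, as that pushes fragments through. A 40 µm cell strainer or loose glass wool plug also works.
5. Spin at about 3,000 × g for 5 to 10 minutes and resuspend in Tween saline. Pipette off the supernatant, because the pellet can be loose.
6. Try 1:10 and 1:100 dilutions in the same solution. Vortex immediately before each loading, let the chamber settle for two minutes and count at least 200 conidia per side.

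Separate loadings should agree within about 20%. If they don't, the view down the microscope usually tells you why. Remaining clumps call for 0.1% Tween and a minute or two in a sonicating bath, while hyphae call for a second filtration. If you see clean single spores, suspect settling in the tube, an overfilled chamber or a poorly seated coverslip.

Have a look at the plates today, too. White, fluffy growth gives mostly hyphae however gently you harvest, so in that case spread fresh spores on potato dextrose agar and grow them unsealed at 30 °C for 5 to 7 days.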